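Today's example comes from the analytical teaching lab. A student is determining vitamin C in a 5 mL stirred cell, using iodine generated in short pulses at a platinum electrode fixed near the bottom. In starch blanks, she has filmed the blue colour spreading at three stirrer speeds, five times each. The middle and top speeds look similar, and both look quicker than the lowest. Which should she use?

Most of you would time the videos and take the gentlest speed that mixes promptly. Here, you would be right.

When would that be too simple? Suppose her iodine dripped from a burette. In a vessel this small, letting a drop fall a few centimetres can do as much as doubling the stirrer speed, though it may do nothing under feeble stirring. She would then have to examine height and speed together. But look at where her iodine comes from. It forms within the solution, at an electrode that stays put. There is no drop, and so no falling distance to investigate.

Let us carry on, then. Choose one patch of the image and work out how much the normalised intensity varies across it, as a standard deviation. Start the clock when the pulse ends, and stop when that quantity is 95% of the way to its settled value. Compare the five repeats across speeds. If the top two differ by less than their scatter, she can use the middle one and check recovery with a vitamin C standard.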